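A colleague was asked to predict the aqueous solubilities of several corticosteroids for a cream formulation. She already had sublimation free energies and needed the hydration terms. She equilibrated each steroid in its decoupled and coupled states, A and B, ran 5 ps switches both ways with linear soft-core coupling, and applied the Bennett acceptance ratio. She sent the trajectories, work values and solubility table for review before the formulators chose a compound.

Linear coupling is the standard choice, but at this speed it leaves water inside a growing steroid until late in the switch. Expelling that water dissipates work, and any resulting free-energy error enters the solubility exponentially.

I recommend a pilot that keeps the soft cores and adds enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Her existing trajectories supply the end-state means μ and standard deviations σ of U_B − U_A, provided singular overlaps do not dominate. The essential choices are a travelling offset, E = (1−λ)μ_A + λμ_B, and a negative s, initially −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Together they push harder on configurations that fall behind, clearing the water earlier. The customary positive s can create barriers instead.

She should include the offset's change in the work and add μ_B to the A-to-B Bennett result. If half the sum of the mean forward and backward works drops, she should recompute the table this way. If forward and negated backward works barely overlap, she also needs longer switches before anyone selects a steroid.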